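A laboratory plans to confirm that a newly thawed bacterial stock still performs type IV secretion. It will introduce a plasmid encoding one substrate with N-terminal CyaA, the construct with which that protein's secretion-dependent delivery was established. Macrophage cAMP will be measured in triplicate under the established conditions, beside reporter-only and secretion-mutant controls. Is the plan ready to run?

A single labelled version is standing in for a native protein, which often calls for caution, because a label can obstruct interactions at one position and spare them at another. Among type IV substrates, some are delivered efficiently only with CyaA at the C-terminus, and even proteins sharing a domain can differ. An unfamiliar candidate therefore needs both orientations before a negative means much.

That ambiguity requires an orientation whose effect on the protein is unknown. Here the very same fusion is known to be delivered under these conditions, so a failure could not be explained by the reporter's position.

The plan is ready. Use the one construct, confirm its expression as usual, and pass the stock if cAMP reproducibly exceeds reporter-only background and clearly exceeds the mutant's value.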